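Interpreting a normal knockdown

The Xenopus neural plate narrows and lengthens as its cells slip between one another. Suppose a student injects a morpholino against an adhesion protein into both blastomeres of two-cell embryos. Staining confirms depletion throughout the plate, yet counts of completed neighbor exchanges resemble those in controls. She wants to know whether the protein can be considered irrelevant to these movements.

That judgment requires embryos in which depleted cells touch normal ones. Competing junctions can respond to relative adhesion, so weakening them all may leave the winner unchanged. Inject the morpholino with a tracer into one blastomere at a later stage to produce patches. Classify each exchange by whether the depleted cells are separating, meeting, or surrounding the group, distinguishing one affected partner from two. Calculate the fraction failing in each class separately, and compare it with untouched regions and uniform knockdowns. Only normal outcomes across well-sampled classes support the broader negative claim.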